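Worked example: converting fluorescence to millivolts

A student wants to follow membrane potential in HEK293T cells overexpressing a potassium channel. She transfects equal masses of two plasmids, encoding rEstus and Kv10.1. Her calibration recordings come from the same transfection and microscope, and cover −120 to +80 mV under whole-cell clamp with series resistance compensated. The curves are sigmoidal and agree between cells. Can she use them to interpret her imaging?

She can, and the ordinary calibration is sufficient. A coexpressed channel becomes a concern when it is Kir2.1, which reduces the response of ASAP-type indicators such as rEstus and displaces their midpoint toward positive voltages. That suppression persists under clamp and needs no ion flow, probably because the channel contacts the sensor. It calls for a different channel or a resistant indicator.

The channel here is Kv10.1, and Kv10 is not known to interfere in this way. Her calibration also comes from the same preparation that she will image. She has no reason to change either construct or apply a correction.

She should normalize each recording to its fluorescence at −120 mV and fit F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), where A is the amplitude, Vh the midpoint and k the slope factor. Rearranging gives V = Vh − k ln[A/(Fmax − F) − 1]. As usual, experimental traces need a reference at a known voltage to put them on the same scale, and estimates near either plateau will be imprecise.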